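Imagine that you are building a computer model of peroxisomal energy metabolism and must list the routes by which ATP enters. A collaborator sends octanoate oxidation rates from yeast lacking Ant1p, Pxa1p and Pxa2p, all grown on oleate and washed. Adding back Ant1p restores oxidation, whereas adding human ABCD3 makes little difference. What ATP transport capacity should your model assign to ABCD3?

Many of you will want to enter zero. But think about what those cells were fed. Oleate becomes oleoyl-CoA, which ABCD3 transports well and which apparently competes with ATP. The effect outlasts washing. Ant1p is a different kind of carrier, so its performance offers no reassurance. Enter zero, and your model may exaggerate how much the organelle depends on every other route.

Ask instead for new cultures, grown overnight on 2% ethanol with no fatty acids or Tween 80, using a promoter such as CTA1. You give up some peroxisome induction, but the cells still oxidize octanoate well enough. Have your collaborator measure labelled CO₂ plus acid-soluble products per cell per hour, then subtract the rate of ethanol-grown empty vector.

If there is a gain, include ABCD3 as a provisional route and let its capacity vary. Why provisional? Oxidation is an indirect readout that also needs CoA, and competition has not been demonstrated with purified protein. A peroxisomal ATP sensor addresses the first doubt, and adding oleate back helps probe the second.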